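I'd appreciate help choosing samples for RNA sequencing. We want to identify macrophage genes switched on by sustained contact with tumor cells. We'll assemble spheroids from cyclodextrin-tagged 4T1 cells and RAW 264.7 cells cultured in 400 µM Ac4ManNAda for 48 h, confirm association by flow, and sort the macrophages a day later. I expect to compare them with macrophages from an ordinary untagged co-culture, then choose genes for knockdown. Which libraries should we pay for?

Spend first on libraries in which every macrophage has the same labeling history. Your protocol activates RAW 264.7 cells by itself, with CD86, F-actin and migration comparable to an LPS response. CD86 is still elevated at least two days after washout, which covers your harvest. Against untagged co-cultures, you could easily select genes that respond to labeling and mistake them for contact genes.

1. Divide each labeled batch among unmodified 4T1 cells, 4T1 cells tagged for 2 h with 50 µM DSPE-PEG2000-β-CD, and tagged cells pre-blocked with excess amantadine. Keep some labeled macrophages alone too. Repeat with independent batches.

2. Check association after 4 h at 1:1. Tagged targets should exceed both controls, with blocking removing much but not all of the gain. Image some aggregates, since flow doubles cannot distinguish touching from swallowing.

3. Before sequencing, stain CD11b and CD86 on cyclodextrin-free cultures given solvent, label, 400 µM amantadine or 2 mM ManNAc for 48 h. The fivefold sugar excess makes up for weak uptake. You have separated tag from sugar if CD11b climbs with amantadine and not ManNAc, while both hold at least 70% of untreated MTT. Labeling slows growth and costs about a third of the MTT signal, so count cells before mixing.

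4. Include 400 µM Ac4ManNAc in that panel and assay the label for endotoxin. Activation by Ac4ManNAc would point to the acetylated sugar, so a different tag might bring no relief. Don't screen by nitrite, which stays flat in the day after labeling.

5. Add an unmodified-target co-culture with matched amantadine exposure. The blocking comparison works for association, but its suitability for transcription is less certain, and amantadine can itself affect macrophages.

Choose knockdown candidates that rise with tagged over unmodified targets and fall with blocking, excluding those that amantadine lowers on its own. Interpret them as candidate contact responses of preactivated macrophages.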